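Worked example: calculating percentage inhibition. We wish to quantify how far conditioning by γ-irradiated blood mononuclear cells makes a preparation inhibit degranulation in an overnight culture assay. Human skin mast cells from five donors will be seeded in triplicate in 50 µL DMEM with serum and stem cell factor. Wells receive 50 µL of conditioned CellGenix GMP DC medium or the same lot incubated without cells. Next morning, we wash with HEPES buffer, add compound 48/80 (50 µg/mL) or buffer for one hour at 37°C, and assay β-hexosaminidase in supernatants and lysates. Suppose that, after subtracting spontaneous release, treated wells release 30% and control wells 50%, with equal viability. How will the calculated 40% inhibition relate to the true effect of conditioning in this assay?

I start with what the β-hexosaminidase assay relies on. It suits washed mast cells in simple buffer, where essentially all the enzyme comes from the cells and supernatant plus lysate represents their total store. Here the cells spend the night in serum and material from dying mononuclear cells, both of which can contain the same enzyme. Could that distort the fraction released?

The wash removes most of it before stimulation, and residual soluble enzyme also appears in the buffer-only wells, so it is subtracted from the release. Enzyme retained by the cells could still inflate the denominator. However, turning 50% into 30% would require the total to rise by about two thirds, which is implausible from overnight uptake by cells already packed with the enzyme. Cells lost during washing matter little, since each well is normalized to its own total.

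I also wonder whether CellGenix medium, at half the culture volume, changes responsiveness. It may, but the controls receive the same amount of the same lot, incubated without cells. Any such shift is part of the baseline in both arms. It could affect how well the figure transfers to another medium, but it cannot create the difference here. Equal viability also argues against killing as the explanation.

So I calculate (50 − 30)/50 = 40% inhibition, a fall of 20 percentage points, and take it as a fair estimate of the true effect of conditioning on compound 48/80-induced release under these conditions. I see no reason to correct it in either direction.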